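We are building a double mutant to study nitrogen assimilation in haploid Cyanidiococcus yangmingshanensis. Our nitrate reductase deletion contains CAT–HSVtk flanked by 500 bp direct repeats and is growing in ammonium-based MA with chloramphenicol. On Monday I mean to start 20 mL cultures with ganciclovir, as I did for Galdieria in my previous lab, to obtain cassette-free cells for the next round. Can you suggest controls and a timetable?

Replace the ganciclovir with 10 µg/mL 5-fluoro-2′-deoxyuridine (5-FdU), which is about 41 µM, or 200 µg per 20 mL culture. For reasons still unknown, the drug you relied on in Galdieria has little effect on Cyanidiococcus making this fusion. Your few recombinants would be lost among their still-growing siblings. With 5-FdU, the kinase generates 5-FdUMP and fatally blocks thymidylate synthesis in those siblings.

On Monday, wash out the chloramphenicol and prepare four conditions: mutant with drug, mutant without, wild type with drug and wild type without. I would also bracket the dose twofold in each direction, as it may shift outside the one background in which it was worked out.

The following Monday, the treated mutant should be mostly dead and the treated wild type viable. Carry forward a dose that shows this contrast, and give that mutant flask roughly two more weeks to recover.

Then purify clones. Accept those with the expected short flanking amplicon, no cassette amplicon and renewed chloramphenicol sensitivity, since kinase mutants can also survive.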